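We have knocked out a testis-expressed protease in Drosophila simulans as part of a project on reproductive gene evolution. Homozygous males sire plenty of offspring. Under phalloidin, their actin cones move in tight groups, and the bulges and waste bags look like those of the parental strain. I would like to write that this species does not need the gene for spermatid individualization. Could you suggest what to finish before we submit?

That claim needs transmission electron microscopy. A testis can hold successful and failed cysts side by side, and the successful ones will father offspring. Cones can also advance in formation while leaving spermatids unwrapped. Everything you describe is compatible with complete failure in around half the cysts. Evidence for such well-hidden failure is slim, so only sections will tell you whether it applies here.

1. Decide now how large a difference from the parental strain you would still accept as normal.
2. Cross-section testes from several knockout and parental males, all two to four days old.
3. Choose mature cysts, which lie centrally and have differentiated mitochondrial derivatives, the major one electron-dense. Younger cysts share cytoplasm anyway. Darkening starts before individualization, so measure how often these criteria admit unfinished cysts in your simulans controls.
4. Score enclosure. Each of the 64 spermatids should have its own membrane around one axoneme and its derivatives. Several axonemes in common cytoplasm mean failure, often accompanied by enlarged minor derivatives.
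5. Give cytoplasm removal its own score, since wrapped spermatids can keep large fingers of it. Active effector caspase staining that lingers behind the bulge supports poor clearance, provided the knockout stains at all.
6. Count each cyst once and report defective fractions per male. Zero failures among n independent cysts gives a 95% upper bound near 3/n, so 60 clean cysts still allow about 5%. Clustering within males makes that optimistic.
7. Check earlier mitochondrial differentiation and axonemal tubulin polyglycylation. If either is abnormal, any individualization failure may be secondary.

Call the knockout normal only if both scores fall within your margin. Partial failure in a null would mean that the protease contributes without being essential, and double mutants could test for overlapping pathways. If you submit without sections, report fertility and apparently normal cone movement, and leave the requirement open.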